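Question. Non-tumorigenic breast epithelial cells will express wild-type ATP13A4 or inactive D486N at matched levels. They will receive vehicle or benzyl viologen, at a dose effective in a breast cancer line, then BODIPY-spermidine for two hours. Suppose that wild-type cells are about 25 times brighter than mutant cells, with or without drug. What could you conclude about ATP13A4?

Model answer. Unequal expression would ordinarily be the first concern, but the levels are matched. What remains is a disagreement between a mutation in the protein itself and an inhibitor validated in other cells. The inhibitor is the weaker witness, because it may work through machinery that matters in only some backgrounds. Believing benzyl viologen here would assign almost none of the uptake to ATP13A4, when disabling the pump removes nearly all of it.

The extra uptake therefore requires active ATP13A4. Benzyl viologen can lower native uptake in cancer cells and still leave these overexpressers unaffected. An upstream target is a possible, unproven explanation.

For a chemical control, pretreat for 30 minutes with 10 µM MGBG, a competing substrate that does reduce this uptake. Calculate the fraction blocked as one minus the ratio of the wild-type–mutant difference with MGBG to that difference with vehicle, and do not assume that it will reach one.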